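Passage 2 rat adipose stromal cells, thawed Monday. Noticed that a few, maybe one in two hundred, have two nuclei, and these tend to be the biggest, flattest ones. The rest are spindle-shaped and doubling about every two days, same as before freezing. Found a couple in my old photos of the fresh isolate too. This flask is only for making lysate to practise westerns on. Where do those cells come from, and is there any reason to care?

They are almost certainly ordinary stromal cells that copied and separated their chromosomes but failed to finish dividing, leaving two nuclei in one cell. Occasionally two cells fuse, with the same result. Either way, they carry twice the usual contents and often stop cycling or become senescent, which is why they tend to be the biggest and flattest.

There is no reason to care here. One in two hundred is unremarkable for primary stromal cultures, they were already in your fresh isolate, and the unchanged shape and doubling time of the rest show that the culture came through freezing well. They will make no visible difference to a western.

Large, flat cells usually become more common with passage, so if they eventually take over and growth slows, just thaw an earlier vial. Splitting before the cells are fully confluent helps keep them growing well.

Go ahead and harvest at about 80 to 90% confluence. Rinse twice with cold PBS so that serum albumin doesn't inflate your protein assay, then scrape into roughly 300 to 500 microlitres of cold RIPA with protease inhibitors per T75. Spin out the debris and freeze small aliquots, so that every practice blot uses the same material. Vimentin or beta-actin should give you an easy band with 10 to 20 micrograms per lane.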